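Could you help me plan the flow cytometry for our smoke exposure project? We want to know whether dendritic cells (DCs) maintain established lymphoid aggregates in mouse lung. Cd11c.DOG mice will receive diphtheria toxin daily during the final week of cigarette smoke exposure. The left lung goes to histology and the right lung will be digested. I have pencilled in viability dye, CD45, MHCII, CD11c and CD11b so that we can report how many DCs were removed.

Expand that panel, because it could make an effective depletion look like a failure. With repeated CD11c-directed dosing in inflamed lung, CD64+ inflammatory DCs can rise enough to cancel the loss of conventional DCs. Neither the MHCII+CD11c+ total nor its CD11b+ fraction then falls, so you must judge depletion on resolved subsets.

1. Give wild-type controls the same smoke exposure and toxin course. Add counting beads to every sample.
2. Add XCR1, Mgl2, CD64 and CD26, along with MerTK and Siglec-F for macrophages and Siglec-H and B220 for plasmacytoid DCs.
3. Exclude macrophages by marker combinations. Dropping all CD64+ events would discard the DCs that may be expanding.
4. Gate XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then identify Mgl2+ cDC2s. Draw boundaries on smoke-exposed controls, because inflammatory DCs can express Mgl2 weakly.
5. Plot numbers and proportions beside the totals. For each subset, depletion is 1 − (mean Cd11c.DOG count / mean control count). Use the cDC1 and Mgl2+ cDC2 values as your main result.
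6. Add up the count changes in all non-overlapping subsets, including unclassified cells. They must equal the change in the parent gate. Conventional losses balanced by inflammatory gains indicate masking.
7. Check that cDC1s, plasmacytoid DCs and alveolar macrophages all fall. If they persist, investigate the toxin and its delivery. Interstitial macrophages may be unchanged.

The evidence for masking is limited to fungal airway allergy in this strain, so run step 6 on a pilot group to learn whether smoke behaves similarly.

If depletion is confirmed, describe the mice as having altered DC composition and fewer alveolar macrophages. Attributing any change in the aggregates to one subset will require a narrower tool, such as Mgl2-DTR mice. Collect draining lymph nodes too, since lung subsets can decline simply because inflammation eases.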